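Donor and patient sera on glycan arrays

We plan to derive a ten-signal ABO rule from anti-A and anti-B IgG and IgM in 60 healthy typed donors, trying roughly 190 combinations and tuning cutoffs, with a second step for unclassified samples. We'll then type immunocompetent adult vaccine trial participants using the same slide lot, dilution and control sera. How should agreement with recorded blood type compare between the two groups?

Immunocompetent adults reliably make antibodies against whichever A or B antigens they lack. Group O sera have both, A sera have anti-B, B sera have anti-A, and AB sera have neither. The array is therefore performing reverse typing, with large differences reported redundantly by related glycans and two antibody classes.

Trying 190 combinations on 60 sera raises the question of fitting noise. That would be serious if the signals were weak and the winning rule owed its success to chance. Here the candidates are correlated measures of the same strong biology, so selection mostly chooses among good rules, and tuning probably gains only a few borderline samples. The shared slide lot, dilution and controls should help the cutoffs carry over.

Agreement should therefore be high in both groups, as a rough estimate 90% or better, and similar or a few percentage points lower in the trial participants. The occasional mismatches should mostly be sera with weak antibodies or signals close to a cutoff.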